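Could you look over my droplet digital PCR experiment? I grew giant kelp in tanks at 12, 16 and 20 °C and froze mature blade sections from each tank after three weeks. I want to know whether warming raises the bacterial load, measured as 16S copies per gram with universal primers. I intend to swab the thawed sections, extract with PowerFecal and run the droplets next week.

Swabbing followed by bead beating is customary, but swabs rupture kelp cells and such kits can carry extra chloroplast DNA through. Universal primers generally count chloroplast 16S too, so fragile, heat-stressed tissue could appear more heavily colonized.

Instead, put 3 g of evenly cut blade in sterile phosphate-buffered saline with 1% of the detergent–enzyme product BFR Peroxyvir. Shake it at 25 °C for two hours at 180 rpm. Discard whatever settles during 15 minutes at 300 × g, then collect the cells with 10 minutes at 10,000 × g and 4 °C. I would extract with the bead-free QIAamp Fast DNA Stool kit and accept low yields in exchange for fewer inhibitors. Include blanks, and check that tenfold dilutions give proportionate counts.

The supporting evidence is modest and comes from sequencing, so validate it for counting. Sequence triplicates from each temperature with your assay primers to estimate the remaining chloroplast fraction, f. Bacterial copies are roughly total copies × (1 − f). Check detachment by SYTO9 staining if host fluorescence permits, and report recovered copies.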